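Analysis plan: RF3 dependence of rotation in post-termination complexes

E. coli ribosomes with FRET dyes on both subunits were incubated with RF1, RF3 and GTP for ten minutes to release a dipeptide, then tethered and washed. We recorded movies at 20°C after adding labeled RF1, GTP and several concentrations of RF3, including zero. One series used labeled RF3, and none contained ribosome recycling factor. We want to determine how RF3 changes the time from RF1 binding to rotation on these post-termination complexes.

The ribosomes completed termination during the ten-minute incubation, so every recorded RF1 arrival is a rebinding. Ribosomes terminating for the first time undergo a slow activation before rotating, about 30 s at 20°C, and rebinding data would badly underestimate their wait. Our complexes are past that step, and our question concerns rebinding itself. The standard dwell-time analysis therefore applies without an activation term.

1. We will select traces from single ribosomes and mark each RF1 arrival, rotation and RF1 departure. Successive bindings will be pooled within each condition because they all belong to the same class.

2. We will estimate the mean time from arrival to rotation at each RF3 concentration. Dwells cut short by bleaching or by the end of a movie will be treated as censored. This matters most without RF3, where waits can reach tens of seconds and discarding unfinished dwells would shorten the mean.

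3. We will obtain k3, the rotation rate with RF3 bound, from the labeled RF3 series. Timing will start at the productive RF3 arrival and ignore earlier unproductive visits.

4. Holding k3 fixed, we will fit:

   τ = (K + [RF3]) / (k0·K + k3·[RF3])

   K is the RF3 dissociation constant, and k0 is the rotation rate without RF3. The curve runs from 1/k0 at zero RF3 to 1/k3 at saturation. Confidence intervals will come from resampling whole ribosomes.

5. We will inspect the residuals and compare our estimates with planning values of about 3 per second for k3, 0.03 to 0.08 per second for k0, and 0.8 to 1 per second for RF1 departure after rotation. These values rest on a narrow range of complexes, so modest differences will not be grounds for exclusion.

We will report the fitted curve and constants directly as the kinetics of rotation after RF1 rebinding at 20°C.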